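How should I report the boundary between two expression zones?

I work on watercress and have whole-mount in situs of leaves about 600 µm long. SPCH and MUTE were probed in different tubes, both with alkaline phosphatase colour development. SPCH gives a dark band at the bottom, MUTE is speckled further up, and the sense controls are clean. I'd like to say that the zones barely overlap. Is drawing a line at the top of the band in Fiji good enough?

That line marks where strong staining ends. Single SPCH cells could continue well into the MUTE zone without producing visible colour, which would undo your "barely overlap".

Before writing that, repeat the experiment with tyramide-amplified fluorescence. It is worth doing even with the genes in different tubes, because the aim is to pick up isolated cells.

Keep each probe DIG-labelled. Following the stringency washes, treat with hydrogen peroxide and block. Incubate with mouse anti-DIG, wash, add goat anti-mouse peroxidase, wash again, and develop with Alexa Fluor 488 tyramide. Adjust the reaction so your sense samples remain blank. Give the leaves two days in 1% Calcofluor White in ClearSee, then scan them right to the tip on a confocal.

Mark every epidermal cell with a cluster of granules inside its walls, and compare the genes' positions as fractions of leaf length. That measures regional overlap. Claiming that one cell expresses both requires double labelling.

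Your band may hold up, since the methods sometimes agree and evidence of disagreement is limited. The fluorescent samples will tell you.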